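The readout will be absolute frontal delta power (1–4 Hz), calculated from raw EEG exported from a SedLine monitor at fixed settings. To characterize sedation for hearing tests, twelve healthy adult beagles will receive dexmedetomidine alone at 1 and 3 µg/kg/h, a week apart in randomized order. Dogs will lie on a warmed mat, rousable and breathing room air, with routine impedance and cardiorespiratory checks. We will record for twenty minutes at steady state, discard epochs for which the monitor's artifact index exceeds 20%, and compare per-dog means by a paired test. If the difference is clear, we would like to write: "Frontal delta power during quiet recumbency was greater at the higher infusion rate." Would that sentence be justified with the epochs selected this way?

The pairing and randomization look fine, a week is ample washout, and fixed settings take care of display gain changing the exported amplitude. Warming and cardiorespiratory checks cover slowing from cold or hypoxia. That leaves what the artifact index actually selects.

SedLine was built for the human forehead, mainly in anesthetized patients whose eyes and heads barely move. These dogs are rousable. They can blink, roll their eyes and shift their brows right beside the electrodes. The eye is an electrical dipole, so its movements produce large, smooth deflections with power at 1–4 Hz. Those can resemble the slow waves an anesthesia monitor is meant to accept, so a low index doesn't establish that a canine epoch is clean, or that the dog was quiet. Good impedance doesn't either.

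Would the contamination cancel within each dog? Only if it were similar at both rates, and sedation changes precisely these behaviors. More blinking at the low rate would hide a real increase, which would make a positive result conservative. To fake an increase, the more sedated dogs would have to produce more 1–4 Hz contamination, and the likely candidates fit poorly. Drowsy eye drift and quiet breathing lie mostly below 1 Hz, while blinks, brow movements and head shifts should become rarer as sedation deepens. So whatever slips past the index is an unlikely source of a clear rise.

The other possibility is that the index throws away real brain activity. Rejecting large slow waves would trim the session with more delta and shrink your difference. Rejecting nearly flat EEG could inflate a mean, but that kind of suppression belongs to deep general anesthesia. These are healthy, rousable dogs on modest rates of dexmedetomidine alone, so there should be no such periods to lose. The discarded epochs will mainly contain movement and electrode noise, which is what you want removed when the claim concerns quiet recumbency.

Go ahead with the 20% cutoff and the paired comparison of per-dog means, and report the share of epochs retained at each rate as you normally would. If delta power is clearly greater at 3 µg/kg/h, your sentence is justified as written.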